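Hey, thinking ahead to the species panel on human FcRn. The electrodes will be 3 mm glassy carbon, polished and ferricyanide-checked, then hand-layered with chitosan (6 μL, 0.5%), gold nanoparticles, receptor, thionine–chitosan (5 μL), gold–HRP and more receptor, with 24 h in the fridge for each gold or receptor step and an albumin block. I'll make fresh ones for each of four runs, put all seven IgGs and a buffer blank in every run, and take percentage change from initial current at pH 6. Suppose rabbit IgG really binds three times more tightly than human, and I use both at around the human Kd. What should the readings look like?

Hand-layered electrodes will differ in starting current and receptor loading, but taking each one's percentage change removes much of that. What remains should be scatter across your four fresh batches, with no reason to favour one species, since every IgG appears in every run.

The size of the difference comes from occupancy, which is concentration divided by concentration plus Kd. At the human Kd, human IgG fills half the sites. Rabbit IgG is then at three times its own Kd and fills three quarters. The two are almost the same size, so each bound molecule should hinder the electrode reaction about equally, and pH 6 suits FcRn binding.

Assuming equilibrium and a response roughly proportional to occupancy, both should lower the current, with rabbit giving about 1.5 times the blank-corrected change of human. If saturation gave a 40% drop, for example, you'd see about 20% for human and 30% for rabbit, with some wobble between runs and the blank near zero.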